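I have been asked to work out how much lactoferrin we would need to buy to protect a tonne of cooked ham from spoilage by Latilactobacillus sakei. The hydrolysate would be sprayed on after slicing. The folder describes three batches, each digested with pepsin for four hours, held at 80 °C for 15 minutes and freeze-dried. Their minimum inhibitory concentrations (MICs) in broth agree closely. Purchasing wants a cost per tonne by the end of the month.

My estimate will scale with the MIC, so I need to trust that number first. All three batches were heated to stop the pepsin, which can leave a lactoferrin digest as much as twentyfold or so weaker than stopping it with alkali. That could turn an affordable ingredient into an unaffordable one. Agreement between batches is no comfort, since they share the treatment. Nor is lactoferricin's heat tolerance, because a crude digest may owe its activity to larger fragments or to peptides acting together.

I cannot just divide the cost by twenty. The evidence for that figure is narrow, so I need our own measurement.

1. I will make three independent digests of 5% (w/v) lactoferrin, with pepsin at 3% of the protein mass, at pH 3.0 and 37 °C for four hours.
2. I will split each. One half gets the existing heat step. Into the other, unheated, I will gradually stir 1 M NaOH until the pH holds at 8.0, which inactivates pepsin.
3. After cooling the heated halves, I will match final pH and salt and freeze-dry everything whole, since fractionation can lose activity too.
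4. I will measure MICs against our spoilage isolate as starting protein, using one endpoint, alongside undigested lactoferrin and a salt-matched enzyme blank. SDS-PAGE will show whether intact protein survives and might be contributing.
5. I will divide each heated MIC by its unheated partner. Ratios of four or more across digests suggest real loss, while a single twofold step is noise.

If the loss is real, I will cost the unheated process. I will also price intact lactoferrin, which may work as well or better. Purchasing will get a provisional figure until we have confirmed the dose on ham, particularly if our endpoint is 50% inhibition, since stopping growth completely may take more.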